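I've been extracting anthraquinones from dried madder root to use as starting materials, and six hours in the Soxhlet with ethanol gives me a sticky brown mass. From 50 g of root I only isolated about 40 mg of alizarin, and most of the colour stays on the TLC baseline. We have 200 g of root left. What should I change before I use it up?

Add a hydrolysis step. Much of the alizarin in madder is bound to sugar as ruberythric acid, and such glycosides stay on the TLC baseline. Ethanol also extracts free sugars, which explains the stickiness.

Test this on your brown mass first. Heat about 100 mg in 5 mL of 2 M hydrochloric acid at 90 to 100 °C for an hour or two, cool and extract with ethyl acetate. Run it beside untreated extract and alizarin in toluene/ethyl acetate/formic acid, about 75:24:1. A much stronger alizarin spot confirms glycosides. If the untreated colour also moves, it was sticking to silica and needed acid in the eluent. Metal complexes can also hold colour back, and the acid treatment frees that too.

If the test works, hydrolyse the remaining extract, then try 20 g of finely ground root in 200 mL of the same acid for two hours. Cool, filter, wash the solid until nearly neutral and dry it. The alizarin stays in this solid while the sugars wash away. Soxhlet it with ethyl acetate, then purify on a short silica column with 1% formic acid in the eluent and recrystallise from ethanol. A few milligrams per gram of root is a reasonable target, though roots vary considerably.

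If acid gives too much dark tar, use the root's own enzymes. Stir fresh powder in water at about 45 °C, open to air, for a few hours, then acidify, collect the solids and extract as before. This is gentler, but fails if the root was dried too hot. Either way, avoid dust and skin contact, since madder can yield mutagenic lucidin.

Commit the rest only after a successful trial. If both routes give little, check the species, because Rubia cordifolia contains far less alizarin than Rubia tinctorum. Should you need several grams, buying alizarin is more realistic.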